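When E. coli BL21(DE3) expresses a protein in M9 medium with added labeled arginine, incorporation does not rise in proportion to the dose. It stays low up to about 40 mg/L, then climbs steeply, and most of the protein's arginine is labeled at 80–120 mg/L. A sparing dose therefore spends expensive label on a sample with weak arginine NMR signals. Results differ between labs, so check this in your own system.

One possible explanation is that the cells divert arginine into other pathways, such as polyamine synthesis. Another is that ordinary growth uses up a small dose early, leaving the cells' own unlabeled arginine to supply your protein. Neither is established, and the higher dose helps either way.

Use 80–120 mg/L of labeled arginine, and expect high but incomplete labeling. These amounts are for the free amino acid, so multiply by 1.2 for the hydrochloride. Add it at an OD600 of about 0.6, induce 30 minutes later with 1 mM IPTG, and express for three hours. This timing is workable, but has not been shown to be better than others.

If label is scarce, the first thing to try is a smaller culture at the same concentration, which will yield less protein. Adding spermidine or ornithine at an OD600 of 0.3 sometimes raises incorporation, but the size of the gain is uncertain, so do not rely on it to replace the high dose.

To check your system, grow small cultures with 0, 40, 80 and 120 mg/L of labeled arginine, using your intended medium and timing, in duplicate if affordable. Measure the labeled fraction by mass spectrometry of arginine-containing peptides, against the zero-dose control. Allow for any 15N in the medium, which shrinks the mass shift. This shows what dose you need, but not why. Use the lowest dose that labels well enough. If 120 mg/L falls short, try more label, split feeding or an arginine auxotroph.

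The pattern is known for ubiquitin in BL21(DE3) in M9, with the schedule above. It isn't established for other proteins or strains, D2O media, denser cultures, longer inductions or eukaryotic hosts.

The standard amount of arginine is enough in a purified cell-free system that neither makes nor breaks it down, provided that all of it is labeled. Uniform labeling from 13C glucose and 15N ammonium needs no added arginine at all.

For selective labeling in E. coli that makes its own arginine, start at 80–120 mg/L, confirm incorporation before scaling up, and go lower only if your own dose curve supports it.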